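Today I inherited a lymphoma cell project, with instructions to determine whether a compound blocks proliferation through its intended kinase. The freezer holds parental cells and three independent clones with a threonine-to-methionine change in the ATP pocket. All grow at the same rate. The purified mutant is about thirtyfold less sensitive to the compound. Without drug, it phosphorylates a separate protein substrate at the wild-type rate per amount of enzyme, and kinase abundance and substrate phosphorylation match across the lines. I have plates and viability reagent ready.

Is there any reason to distrust a straightforward comparison? Gatekeeper mutants can mislead when the substitution weakens the enzyme. The cells may then rely on another kinase, and a compound that also hits this backup can show little resistance or even extra potency. Normal growth would not reassure me about that. Here, though, the mutant phosphorylates a separate substrate at the full rate, and its output in cells is normal. There is no shortfall for a backup to cover, so I will use the ordinary comparison.

1. I will seed the parent and all three clones at equal density, low enough that untreated wells are still growing at the endpoint.

2. I will apply a full dilution series with constant solvent, extending high enough to capture a large shift in the clones. Each plate will have vehicle wells and cell-free blanks.

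3. After the same exposure time, I will read viability, subtract the blanks, normalize each line to its own vehicle wells, and fit the EC50 values.

4. I will repeat this on independent days and calculate R = EC50(mutant)/EC50(parent) for each clone within each experiment.

5. I will average the log ratios across experiments, calculate a confidence interval, and convert back. I will also check that the clones agree.

An R clearly above one across the clones will support growth inhibition through the intended kinase. It need not reach thirtyfold, because other targets may limit growth at higher concentrations. If the clones never reach half inhibition, I will report a lower bound.

An R tightly centered on one will point toward another target dominating the growth effect. With this fully active, resistant allele, that is a reasonable reading. I can seed the first plates tomorrow.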